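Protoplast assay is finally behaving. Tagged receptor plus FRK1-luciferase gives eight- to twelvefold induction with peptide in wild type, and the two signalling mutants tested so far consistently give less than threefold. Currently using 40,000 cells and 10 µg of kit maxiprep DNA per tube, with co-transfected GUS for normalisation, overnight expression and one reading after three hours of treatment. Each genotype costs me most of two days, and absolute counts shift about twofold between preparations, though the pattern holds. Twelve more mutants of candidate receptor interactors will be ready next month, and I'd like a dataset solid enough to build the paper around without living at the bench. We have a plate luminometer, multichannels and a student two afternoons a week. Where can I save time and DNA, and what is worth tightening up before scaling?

The assay is ready to scale, and twofold shifts between preparations are normal. I'd miniaturise and batch it.

- Try 10,000 cells and 2.5 µg DNA in round-bottom 96-well plates, checking once against your tubes. If induction suffers, split each tube transfection across wells instead.
- Run four mutants per batch alongside wild type and a known signalling mutant. Three independent preparations each, with triplicate wells, makes nine runs.
- Pool maxipreps and freeze premixed aliquots to limit DNA variation.
- Stagger sowing now, and give the student tape-sandwich isolations and GUS assays.
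- Keep the three-hour reading and analyse log fold induction, with preparation as the replicate and day as a block. Report basal LUC/GUS too, since high baselines shrink induction.
- Freeze spare transfected cells from each preparation. Losing a partner can sometimes lower receptor abundance, mimicking a signalling defect, and GUS won't reveal that.

Save receptor blots and complementation for the hits. If their frozen samples contain less receptor than wild type, adjust receptor DNA and retest at matched protein levels before claiming a signalling role.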